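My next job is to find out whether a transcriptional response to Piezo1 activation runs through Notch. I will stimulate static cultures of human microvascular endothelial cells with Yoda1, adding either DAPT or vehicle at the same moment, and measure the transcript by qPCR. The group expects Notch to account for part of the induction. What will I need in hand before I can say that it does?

Above all, I need to measure the Yoda1 calcium response with each inhibitor and its vehicle, matching the cells, doses and timing of my qPCR experiment. DAPT weakens that response in static cardiac microvascular cultures when given with 0.5 µM Yoda1. The loss is roughly 30%, though that figure has limited support and other conditions aren't established. A somewhat smaller induction could therefore reflect a smaller stimulus.

I'll load 2 µM fura-2-AM for an hour, wash for 30 minutes, record 60 seconds of baseline and add Yoda1, leaving some wells without it. Then I'll compare areas under the baseline-subtracted 340/380 ratio. I can't subtract any percentage drop from the qPCR result, since calcium and transcription need not change in proportion.

Next I need a second way to block the pathway. The ADAM10 inhibitor GI254023X at 5 µM suppresses Notch1 cleavage and target gene induction in these cells, as 10 µM DAPT does, with no detectable change in calcium. It goes into both assays.

To confirm that the drugs work, I can use 0.2 µM Yoda1 and read cleaved Notch1 at 30 minutes, then HES1, HEY1 and DLL4 at two hours. I'll normalise to the shared vehicle control, because both drugs lower basal cleaved Notch1 and dividing by a nearly blank band is unreliable.

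Both proteases have other substrates, so NOTCH1 knockdown is worth trying before I name Notch1 itself. Any knockdown, including ADAM10, gets its own calcium check.

If DAPT leaves my calcium traces alone, weaker stimulation is an unlikely explanation. If they shrink, I'll credit the pathway only if a blocker that spares calcium in my hands also cuts the induction. If DAPT alone cuts it, I'll report the result as inconclusive and mention reduced calcium as a possible cause.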